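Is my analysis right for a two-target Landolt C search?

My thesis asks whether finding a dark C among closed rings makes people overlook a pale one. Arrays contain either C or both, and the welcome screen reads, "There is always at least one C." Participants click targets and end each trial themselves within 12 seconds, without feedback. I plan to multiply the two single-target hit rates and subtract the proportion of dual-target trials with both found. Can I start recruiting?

Best answer: Your formula is fine, but rewrite that welcome screen first. Anyone who has found nothing knows a C remains and keeps going, whereas anyone with one find can stop. This boosts the hit rates you multiply and does little for the proportion you subtract, inflating your subsequent search miss estimate. It could double or more, although the size is poorly established.

Use "Arrays can hold no Cs, one C or two," accept clickless responses, and mix in ring-only arrays. If pilot participants miss lone pale Cs only by timing out, look for a lingering promise in your interface.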